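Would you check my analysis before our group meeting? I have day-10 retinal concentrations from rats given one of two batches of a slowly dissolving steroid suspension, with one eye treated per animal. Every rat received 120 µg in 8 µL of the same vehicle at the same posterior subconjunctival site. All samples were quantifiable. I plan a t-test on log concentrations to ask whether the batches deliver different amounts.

Your analysis is appropriate. Matching the dose can be insufficient when one suspension is injected in much more fluid, because a dilute depot can give severalfold lower retinal levels and make its batch look inferior. Both of your groups received 8 µL, so volume cannot explain a difference between them.

Run Welch's t-test on the natural-log concentrations, using one value per rat. Exponentiate the mean difference and its 95% confidence limits, and present that ratio as the comparison of the batches at day 10.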